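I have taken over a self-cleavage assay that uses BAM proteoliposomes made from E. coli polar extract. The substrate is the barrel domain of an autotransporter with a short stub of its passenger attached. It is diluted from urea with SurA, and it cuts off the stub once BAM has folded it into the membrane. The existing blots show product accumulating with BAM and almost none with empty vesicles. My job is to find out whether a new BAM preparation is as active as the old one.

A protein leaving urea, meeting BamA and cutting itself reminds me of CdiA, so I should ask whether the lipid is suitable. With CdiA, extract is a poor choice. That protein seems to need BamA merely for docking, and its own insertion and cleavage call for a short saturated phosphatidylcholine, preferably DMPC. Folding activity in a given lipid does not predict success there.

Here, however, the cut happens after BAM has folded the substrate. Cleavage is reporting BAM's own catalytic work, which polar extract supports, and the existing blots agree. I have no reason to change lipids, and doing so would break the comparison with our earlier batches.

I will reconstitute the old and new preparations side by side in the same extract and match their BAM content. Both will get the same substrate, SurA and temperature, with empty vesicles as the blank. I will plot cleaved/(cleaved + uncleaved) against time and compare early slopes and plateaus. If the difference lies within the scatter between repeat reconstitutions, I will accept the new batch.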